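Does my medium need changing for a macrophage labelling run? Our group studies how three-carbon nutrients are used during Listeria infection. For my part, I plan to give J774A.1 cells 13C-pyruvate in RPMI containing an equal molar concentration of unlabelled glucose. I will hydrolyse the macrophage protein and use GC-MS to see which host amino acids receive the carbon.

Your medium is fine. The three-carbon tracer that needs special handling is glycerol. When Listeria-infected J774A.1 cells get 13C-glycerol together with just 2.5 mM glucose, no label turns up in the amino acids of either organism, so that experiment is done during a short spell without glucose.

You are feeding pyruvate and reading host protein. Pyruvate labels J774A.1 amino acids well in the presence of equimolar glucose, which is exactly your condition. Taking the sugar away would risk harming the macrophages and would turn your experiment into one about deprived cells.

Set up a companion culture with unlabelled pyruvate, harvest both at the same time, and make your usual viability check. If the cultures are infected, separate out the bacteria before hydrolysis so that their protein does not count towards the host signal. Then correct for natural abundance and calculate the 13C excess in each amino acid. Leave the glucose in and run it as you planned.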